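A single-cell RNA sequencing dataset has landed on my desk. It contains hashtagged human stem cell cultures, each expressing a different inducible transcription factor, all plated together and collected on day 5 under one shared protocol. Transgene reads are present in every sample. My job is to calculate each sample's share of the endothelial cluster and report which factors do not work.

Cluster shares measure conversion under one culture condition, however many genes I read. By surface markers, SOX17 can improve roughly tenfold with sparse replating, and ETV2 roughly threefold with a different base medium. I cannot call failures yet.

I will request every factor in plain DMEM/F12, mTeSR and LaSR basal, with half the wells left alone. The rest get reseeded on day 2 at about 18,000 cells/cm² on laminin-511 fragment, in doxycycline plus 5 µM Y-27632. These gains may not extend to other factors, so I will compare all six conditions before ranking.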